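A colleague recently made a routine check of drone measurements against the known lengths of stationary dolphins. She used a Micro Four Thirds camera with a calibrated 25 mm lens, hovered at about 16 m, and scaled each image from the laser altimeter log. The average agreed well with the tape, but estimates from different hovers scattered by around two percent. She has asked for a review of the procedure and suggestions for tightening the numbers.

Most people would descend for a sharper picture and mark the endpoints more carefully. Descending would probably make matters worse. Her scatter is what a height error of about a third of a metre would produce, and tilt and unreliable water returns can cause that even with a laser rated to 0.1 m. Pixels and posture contribute comparatively little for a straight dolphin.

I recommend trying 45 m, where the same error is a much smaller fraction of height. Precision should improve roughly two- to threefold, with a similar mean.

Because this diagnosis is an inference with limited support, she should test it through separate hovers at several heights, correcting tilt for a fixed laser and smoothing spikes. She can then fit relative standard deviation against height H as CV² = (s/H)² + (kpH/(fL))² + c². Pixel pitch p, focal length f and body length L are in metres, and repeated marking gives the pixel error k. The unknowns are height error s and residual variation c. She should adopt a tested, permitted height near √(Lfs/(kp)), then confirm bias, spread and landmark clarity on another day.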